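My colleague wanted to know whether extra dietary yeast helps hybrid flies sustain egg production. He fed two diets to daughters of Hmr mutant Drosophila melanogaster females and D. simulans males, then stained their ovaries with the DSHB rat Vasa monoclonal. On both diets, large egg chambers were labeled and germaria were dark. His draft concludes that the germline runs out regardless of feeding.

That conclusion is premature, because populated ovarioles can give the same picture. His antibody misses simulans Vasa, and hybrids may lack detectable melanogaster Vasa until beyond stage 3. The bright older chambers therefore say nothing about whether the tips are empty.

He should repeat the staining with an antibody confirmed on germaria of each parent species, then compare occupied fractions between diets. The delay is poorly characterized across conditions, so he should include the monoclonal in another channel to see what it misses on each diet.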